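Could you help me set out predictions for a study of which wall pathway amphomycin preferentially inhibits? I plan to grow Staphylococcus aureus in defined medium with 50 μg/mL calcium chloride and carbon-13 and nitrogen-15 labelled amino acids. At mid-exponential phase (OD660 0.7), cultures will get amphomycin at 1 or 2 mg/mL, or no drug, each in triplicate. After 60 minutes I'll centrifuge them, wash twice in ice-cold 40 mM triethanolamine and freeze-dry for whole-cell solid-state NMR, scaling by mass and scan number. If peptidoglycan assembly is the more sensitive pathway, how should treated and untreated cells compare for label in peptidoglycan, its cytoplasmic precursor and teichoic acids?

The doses stand out: 1–2 mg/mL is roughly hundreds of times a typical inhibitory concentration. Amphomycin sequesters undecaprenyl phosphate, the carrier for both peptidoglycan and wall teichoic acid, so both pathways, and growth, will probably stop early in the hour. You would be comparing arrested or dying cells with growing ones, and scaling by mass cannot recover which pathway was more sensitive.

Titrate first in the low to tens of μg/mL at OD660 0.7, choose doses that only slow growth, and add the labels with the drug. Preferential peptidoglycan inhibition should then give less peptidoglycan label (glycine bridges), accumulation of Park's nucleotide, and relatively preserved D-alanine ester label in teichoic acids.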